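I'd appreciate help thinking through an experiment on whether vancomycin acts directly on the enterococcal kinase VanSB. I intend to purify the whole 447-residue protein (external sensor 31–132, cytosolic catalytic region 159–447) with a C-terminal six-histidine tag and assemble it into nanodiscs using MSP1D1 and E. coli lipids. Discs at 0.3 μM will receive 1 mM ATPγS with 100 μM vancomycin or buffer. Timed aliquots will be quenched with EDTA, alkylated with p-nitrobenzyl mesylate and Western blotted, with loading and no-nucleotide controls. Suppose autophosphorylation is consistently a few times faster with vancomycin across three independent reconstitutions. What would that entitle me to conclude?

The blot detects alkylated thiophosphate on protein. The reagent also alkylates cysteines, but any antibody recognition of those adducts would appear without nucleotide. A growing, nucleotide-dependent band at the VanSB position, normalised for loading, therefore reports autophosphorylation. If vancomycin did nothing, the two time courses should coincide.

The histidine tag adjoins the catalytic region and could alter basal activity, but it is present in both arms. To create a severalfold response, it would have to confer vancomycin sensitivity itself, and six histidines bear little resemblance to the drug's D-Ala-D-Ala target. That is unlikely.

An indirect effect through the disc is also conceivable. However, vancomycin interacts weakly with ordinary phospholipids, and lipid II is too scarce in E. coli lipids to plausibly occupy many discs. There is also no cell wall synthesis here to inhibit.

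The result would support the conclusion that vancomycin acts directly on membrane-embedded VanSB, stimulating autophosphorylation a few times at 100 μM with ATPγS, without needing other enterococcal components. It would not establish affinity, the size of the response in cells or the binding site, since both faces of a nanodisc are exposed. Binding measurements with residues 31–132 would be the natural next step.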